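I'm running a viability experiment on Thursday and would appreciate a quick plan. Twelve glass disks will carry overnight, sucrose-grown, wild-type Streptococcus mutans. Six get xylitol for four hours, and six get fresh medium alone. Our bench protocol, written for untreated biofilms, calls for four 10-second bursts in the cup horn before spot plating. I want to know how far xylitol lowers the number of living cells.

Add a dispersal pilot before Thursday. Xylitol can make these biofilms withstand your four bursts, apparently by inducing a surface lectin that anchors cells to existing glucan. A leftover aggregate plates as one colony, so you could overstate the loss of living cells.

Try 4, 8, 12 and 16 bursts on additional treated and untreated disks, keeping them cold. Under the microscope, find the first setting that reduces even the most resistant samples to singles and pairs. Provided it does not lower control viability, use that setting for all twelve disks.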